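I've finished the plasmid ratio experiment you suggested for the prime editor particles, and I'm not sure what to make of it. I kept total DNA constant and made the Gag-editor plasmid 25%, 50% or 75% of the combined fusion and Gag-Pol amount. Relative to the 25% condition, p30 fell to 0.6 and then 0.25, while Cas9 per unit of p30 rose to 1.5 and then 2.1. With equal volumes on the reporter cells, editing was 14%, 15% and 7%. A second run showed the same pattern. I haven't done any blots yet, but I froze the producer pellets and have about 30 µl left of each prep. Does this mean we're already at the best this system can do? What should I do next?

No, you've probably just found the best ratio range for this construct. Multiplying p30 by loading gives total Cas9 of 1, 0.9 and 0.53, which roughly tracks editing, so lost yield cancels the better loading. Stay at 25%.

1. Titrate 1, 3 and 9 µl of that prep. If editing keeps climbing, concentrate harder.
2. Blot 5 µl of each prep and the pellets for Cas9 and p30. Mostly uncleaved or truncated editor would favour changing the construct, while Gag retained in cells suggests poor budding. If the fusion is intact but faint in the pellets and uses native MLV Gag codons, humanizing those might raise loading without sacrificing helper. That's unproven for prime editors, so compare Cas9 per p30 and editing.
3. If the protein looks good, suspect pegRNA supply, and try an epegRNA with aptamer recruitment, as in v3 or v3b PE-eVLPs.

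If editing still plateaus, test the pegRNA by transfection, then add a nicking guide or silent edits that evade mismatch repair.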